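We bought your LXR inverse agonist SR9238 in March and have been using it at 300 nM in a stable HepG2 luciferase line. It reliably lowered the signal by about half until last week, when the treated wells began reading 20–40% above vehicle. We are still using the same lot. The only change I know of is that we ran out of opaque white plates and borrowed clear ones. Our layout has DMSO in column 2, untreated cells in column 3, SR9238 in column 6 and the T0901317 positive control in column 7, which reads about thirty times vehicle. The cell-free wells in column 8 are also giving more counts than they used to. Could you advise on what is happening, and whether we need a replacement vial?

The most likely cause is light from your T0901317 wells passing through the clear plastic into neighbouring wells, and I don't think you need a replacement vial. Column 7 sits directly between your SR9238 wells and the cell-free wells, and both have risen. With a control at thirty times vehicle, only 2 to 3% crosstalk would lift SR9238 from 0.5 to the 1.2 to 1.4 times vehicle you now see. Your DMSO wells are too far away to receive much of that light.

You can check this in last week's raw data. If crosstalk is responsible, column 8 should have gained roughly 0.7 to 0.9 times the vehicle signal, with any empty wells further away reading much lower. Subtracting column 8 from column 6, row by row, should then bring SR9238 back to around half of vehicle. Treat that as a diagnostic, and repeat the affected experiments for any figures you plan to report.

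The fix is to return to opaque white plates. If you can find only a few, grow and lyse the cells in clear plates and transfer equal volumes of lysate to a white one for reading. Solid black plates also work, with lower counts. If clear plates are all you have, put T0901317 on a separate plate with its own vehicle wells, since a single empty column may not be enough. Even in white plates, it is worth leaving a gap beside such a bright control.

For the next run, test 30, 100, 300 and 1,000 nM SR9238 in a white plate, away from the agonist and with matched DMSO. I would expect the suppression to return at 300 nM. If it doesn't, make fresh dilutions from an unused aliquot or powder, and try an earlier passage of cells. Should that also fail, please send us the lot number, storage details and raw plate readings so that we can look into the material.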